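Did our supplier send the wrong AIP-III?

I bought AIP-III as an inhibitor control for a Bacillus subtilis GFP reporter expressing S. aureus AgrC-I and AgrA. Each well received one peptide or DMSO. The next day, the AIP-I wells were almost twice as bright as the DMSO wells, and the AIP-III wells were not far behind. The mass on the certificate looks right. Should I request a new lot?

Best answer: Good AIP-III does this. Although it inhibits group-I S. aureus, alone in B. subtilis it gives around 70% of AIP-I's rise above vehicle. Your twofold window is also plausible, because basal AgrA activity lifts the background. Neither the direction nor the size of a response reliably carries between hosts.

Before reordering, compare AIP-I alone with AIP-I plus increasing AIP-III. A drop would indicate partial agonism in your strain. Use AIP-II as your nonactivating control, and check that your lot inhibits in an S. aureus reporter.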